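To learn which genes respond to iron and heme starvation, microbiologists transfer Haemophilus influenzae into depleted broth and sample its RNA. Sensitive strains started with little heme can grow normally at first yet give unusable measurements, probably because their reserves are running out. A richer starter helps, though the test broth is unchanged. More generally, moving cells into a controlled medium does not give them a fresh start.

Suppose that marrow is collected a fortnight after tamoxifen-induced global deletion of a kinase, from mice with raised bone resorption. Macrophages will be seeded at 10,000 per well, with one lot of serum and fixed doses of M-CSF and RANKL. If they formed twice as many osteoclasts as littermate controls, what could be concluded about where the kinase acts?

The differentiation medium corresponds to the test broth, and the donor to the starter. These macrophages both lack the kinase and come from a mutant environment, which may have primed them or changed the mix of precursors. Agreement with the resorption in vivo does not settle the matter, because outside signals could produce both results.

We could conclude only that the knockout animals' marrow has greater osteoclast-forming capacity. With salt-inducible kinases, such an increase occurs without any detectable effect of deletion in culture, so carry-over might explain all of it. To go further, expose macrophages from tamoxifen-naive mice to vehicle or 300 nM 4-hydroxytamoxifen for 72 hours before RANKL, with Cre-negative controls, and verify target loss. A Cre-dependent increase would support an intrinsic role. Its absence would favour action in other cells, while leaving open a role in earlier progenitors.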